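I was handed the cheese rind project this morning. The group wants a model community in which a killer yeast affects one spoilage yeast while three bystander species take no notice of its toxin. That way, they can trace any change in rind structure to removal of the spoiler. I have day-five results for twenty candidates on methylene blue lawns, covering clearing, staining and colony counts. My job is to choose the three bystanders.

My first impulse is to pick three with nothing in any column. But those columns all concern growth or survival. A candidate could pass them and still form a late, raised white halo of elongated cells. If it changed shape on the rind, we might wrongly blame the spoiler's removal. For now, my negatives mean "no killing detected; morphology not assessed."

I need a toxin-free comparison first. If the toxin is satellite encoded, I can cure the killer on rich medium with about 5 µM cycloheximide, then verify that the satellite double-stranded RNA and killing of a sensitive lawn have both gone. A chromosomal gene would require a different control.

I will spot both versions on each candidate, score clearing and staining around day five, and keep going, noting white or raised rings at every visit. A known halo-forming pair would tell me when to stop. Otherwise I will look every second day for two weeks, knowing that nobody has validated this.

Then comes the measurement we are missing. I will put lawn into buffered saline from three places: the ring (or the spot's border if there is none), the control's border and a distant patch. With my shape criterion fixed in advance, chamber counts will give me elongated cells per normal cell.

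Since rings can coexist with death, I also need survival. I will dilute to 1,000 cells/mL, spread 100 µL, wait three days and divide ring colonies by distant-lawn colonies. I want about ten independent replicates, with Welch's t-test if variances differ.

Nitrogen starvation, carbon source or temperature could explain elongation, so a halo implicates the toxin only when the cured spot lacks one. Strictly, that shows dependence on the satellite, and leaves open whether toxin alone is enough.

The evidence for this response is narrow, and perhaps none of my candidates will show it. I will shortlist only those with no inhibition, death or shape change after the long incubation with working controls.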